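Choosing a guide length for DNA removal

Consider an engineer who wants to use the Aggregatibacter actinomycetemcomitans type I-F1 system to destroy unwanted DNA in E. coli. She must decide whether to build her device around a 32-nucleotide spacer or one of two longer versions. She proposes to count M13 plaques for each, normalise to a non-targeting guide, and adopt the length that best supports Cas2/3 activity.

Plaque counts cannot settle this choice. With normal and extended spacers alike, this Cascade suppresses M13 without Cas2/3. A guide that binds well but fails to engage the nuclease could therefore win, and normalising to a guide that does neither would conceal the mistake.

The appropriate measurement is transformation with a multicopy target plasmid such as pUC19, against which only the complete system interferes efficiently. Interference is the number of colonies per microgram of non-target plasmid divided by the number per microgram of target plasmid.

Cascade alone produces part of this interference, so every spacer needs its own baseline. For each length, the engineer should test Cascade with wild-type Cas2/3 and Cascade with empty vector, in triplicate, in the same host under the same induction. Dividing the first interference value by the second gives the gain due to Cas2/3, which most likely reflects degradation. She should set aside lengths whose gain cannot be distinguished from one, and take forward the length with the largest reproducible gain.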